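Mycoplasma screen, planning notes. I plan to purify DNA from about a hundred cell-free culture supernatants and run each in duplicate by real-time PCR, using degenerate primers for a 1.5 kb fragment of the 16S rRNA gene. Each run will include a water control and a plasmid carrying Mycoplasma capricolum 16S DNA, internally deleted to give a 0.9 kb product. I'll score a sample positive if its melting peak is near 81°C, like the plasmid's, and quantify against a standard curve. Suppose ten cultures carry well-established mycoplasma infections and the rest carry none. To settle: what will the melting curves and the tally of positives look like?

The dye reports double-stranded DNA coming apart, so I first ask whether a 0.9 kb control should melt like a 1.5 kb product. At these lengths, size contributes only roughly 0.2–0.3°C. Base composition matters more, at about 0.4°C per percentage point of GC, but the deletion and species differences should move the peak by only around a degree. A sensible window around 81°C accommodates that.

What would I see without mycoplasma? Residual mammalian DNA should amplify poorly, and primer dimers generally melt lower. Other bacteria could amplify, but clean cultures should contain only traces of their DNA, and fragmented reagent DNA is a poor template for such a long product.

Could the plasmid or its amplicon get into samples? Melting alone wouldn't distinguish it. However, carryover widespread enough to inflate the tally appreciably would probably appear in water controls too, and would usually amplify much later than an established infection. The deletion also gives me a direct check, since carryover runs at 0.9 kb on a gel. As for hidden positives, established infections leave abundant organisms in the supernatant, and purification removes most inhibitors.

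I therefore expect ten positives, each amplifying well in both duplicates, with a main peak near 81°C and perhaps small shifts or shoulders between species. The other ninety or so, and the water, should give flat traces or small, lower-melting dimer peaks. Running the positives on a gel should confirm 1.5 kb products.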